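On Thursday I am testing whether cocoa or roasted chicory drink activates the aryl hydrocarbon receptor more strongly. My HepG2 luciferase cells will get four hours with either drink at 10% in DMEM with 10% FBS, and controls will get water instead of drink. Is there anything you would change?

Change the dosing fluid. DMEM alone, however carefully shaded, can lift the reporter a few hundredfold above PBS, and FBS quenches that too inconsistently to give a dependable control. Both drinks could get lost in it.

Wash the medium away and deliver your four-hour treatments in warm calcium- and magnesium-free PBS, watching for lifting cells. Run another set in pure adult human serum, and divide by each fluid's own water control. Name the fluid when reporting a winner, because the order can flip. Background estimates are thinly supported, so include medium-only wells to see yours.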